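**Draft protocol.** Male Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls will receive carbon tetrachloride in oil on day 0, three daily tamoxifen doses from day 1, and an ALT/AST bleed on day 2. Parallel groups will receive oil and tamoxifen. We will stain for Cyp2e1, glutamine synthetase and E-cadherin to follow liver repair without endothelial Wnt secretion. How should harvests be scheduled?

**Comments.** Deletion alone disturbs these markers, but the oil groups already supply that baseline.

A design rich in stains can confuse having a component with completing a process, much as a gene-editing reporter can glow without the corrective protein being made. Mice that lose endothelial Wls before dosing retain some Cyp2e1, the activating enzyme, yet can sustain no detectable injury.

For that to mislead, deletion must precede exposure and damage must be assumed from staining. Here the liver is normally zoned at dosing, and the bleed measures injury directly. An ordinary matched time course will do.

1. Keep the dosing order, and compare day 2 ALT/AST as planned.
2. Harvest all groups on days 5, 7 and 15.
3. Judge each genotype against its oil baseline, expecting controls to have nearly recovered by day 7.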